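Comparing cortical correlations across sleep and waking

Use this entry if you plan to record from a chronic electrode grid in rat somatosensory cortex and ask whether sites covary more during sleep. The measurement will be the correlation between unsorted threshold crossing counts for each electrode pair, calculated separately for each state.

1. Save continuous voltage so that you can whiten across channels before detection. On macaque V1 Utah arrays, skipping whitening leaves many crossings coincident within ±0.5 ms and correlations broadly higher. This isn't established for rat grids, so treat whitening as the starting choice, with the check in step 6.
2. High-pass at 300 Hz and subtract the across-channel median, giving X. This reduces slow and common signals, but don't assume it suffices.
3. From the channel covariance EΛEᵀ, calculate W = EΛ^(−1/2)Eᵀ. This is the key operation, since it decorrelates the channels. Regularize tiny eigenvalues to avoid amplifying noise.
4. Find 3σ events in WX and recompute W from X without them, so that it reflects background. Apply it to all samples.
5. Detect at 6σ and align to minima. Reject deflections beyond 20σ as probable artifacts, and keep the lower of minima within 0.2 ms to avoid double counting.
6. Compare unwhitened coincidences with those after jittering by a few milliseconds. Chance levels make this problem unlikely. If there is an excess, inspect the reference, ground and affected channels, and compare sleep with waking using the whitened counts.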